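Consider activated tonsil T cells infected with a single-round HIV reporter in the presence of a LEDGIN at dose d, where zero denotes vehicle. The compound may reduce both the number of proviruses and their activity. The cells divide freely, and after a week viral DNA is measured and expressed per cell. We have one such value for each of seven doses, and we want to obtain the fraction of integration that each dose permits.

Dividing treated by vehicle counts at one week can hide or reverse inhibition. Write integrated copies per cell as I(d,t). Growth multiplies the early count by a retention factor, so I(d,7) = I(d,3)R(d). Therefore:

I(d,7)/I(0,7) = [I(d,3)/I(0,3)] × [R(d)/R(0)].

If expressing cells are outgrown and the drug silences proviruses, R(d) exceeds R(0), inflating the answer. We therefore fit the first bracket, measured around day 3 by nested Alu-LTR qPCR normalized to a single-copy gene. Outgrowth is inferred from few donors, so repeat the assay around day 7 and check whether the second bracket grows with dose.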